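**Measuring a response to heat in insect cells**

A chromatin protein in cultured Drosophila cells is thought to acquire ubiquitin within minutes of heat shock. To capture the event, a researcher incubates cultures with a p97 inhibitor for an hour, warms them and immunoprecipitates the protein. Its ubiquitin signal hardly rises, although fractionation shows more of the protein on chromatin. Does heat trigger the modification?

A burst of ubiquitylation needs free ubiquitin. Blocking p97 or the proteasome beforehand can suppress the burst, probably by stranding ubiquitin in existing conjugates. A protein can thus accumulate on chromatin while carrying less ubiquitin.

Repeat without either inhibitor, sampling early and using denaturing lysis with nuclease digestion. Divide ubiquitin signal by recovered protein, then normalize to unheated vehicle. Evidence varies between laboratories and may not extend to flies, so check by running pretreated cultures alongside, both heated and unheated. Induction seen only without the drug means pretreatment concealed the response.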